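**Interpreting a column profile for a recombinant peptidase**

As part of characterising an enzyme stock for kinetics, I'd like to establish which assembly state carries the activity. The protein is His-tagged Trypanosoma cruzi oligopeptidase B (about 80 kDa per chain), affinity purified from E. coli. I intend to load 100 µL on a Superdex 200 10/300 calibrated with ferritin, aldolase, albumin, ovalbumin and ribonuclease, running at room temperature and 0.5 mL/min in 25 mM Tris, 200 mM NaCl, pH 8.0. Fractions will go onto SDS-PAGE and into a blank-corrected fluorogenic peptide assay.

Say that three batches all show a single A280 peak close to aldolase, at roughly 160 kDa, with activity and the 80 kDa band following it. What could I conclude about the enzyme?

The column measures hydrodynamic size, so the first thing to ask is whether an elongated 80 kDa monomer could run beside aldolase. It would need a Stokes radius of roughly 4.8 nm, against about 3.7 nm for a globular protein of that mass. That implies a frictional ratio near 1.7, typical of a markedly extended or partly disordered chain. Oligopeptidase B belongs to the prolyl oligopeptidase family, whose catalytic domain and β-propeller pack into a compact body. Neither a short His tag nor opening between those domains should add that much size. The 200 mM salt also suppresses electrostatic effects on elution.

You could therefore conclude that the enzyme is an active homodimer under these conditions. The 160 kDa peak fits two 80 kDa chains, the matching activity and gel profiles assign catalysis to that species, and three batches show that the preparation is reproducible. With no monomer peak to assay, the result leaves open whether dimerisation is required for activity. For your kinetics, describe the stock as dimeric and state enzyme concentration per 80 kDa subunit.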